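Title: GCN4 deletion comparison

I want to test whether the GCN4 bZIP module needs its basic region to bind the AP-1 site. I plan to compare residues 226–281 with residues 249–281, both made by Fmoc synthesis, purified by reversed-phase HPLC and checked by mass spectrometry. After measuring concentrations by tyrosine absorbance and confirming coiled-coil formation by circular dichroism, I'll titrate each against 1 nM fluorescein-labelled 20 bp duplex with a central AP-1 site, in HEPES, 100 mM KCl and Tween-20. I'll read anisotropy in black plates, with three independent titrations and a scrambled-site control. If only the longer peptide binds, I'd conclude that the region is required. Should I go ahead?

Anisotropy reports how far the fluorescein rotates before emitting, so my first question is whether the shorter peptide could bind without being seen. Its dimer is roughly 8 kDa, against roughly 13 kDa for both the duplex and the longer dimer. Binding would give a smaller change, but adding that much mass should normally be detectable. A freely swinging dye could mute the response, although a clear curve with the longer peptide would show that this probe can report complex formation.

Could the deletion abolish binding for an unrelated reason? Residues 249–281 retain the leucine zipper, and circular dichroism will check that it folds. The zipper may dissociate at the low end of the titration, but the longer peptide relies on the same dimerization interface. Both also retain the zipper's tyrosine, so the concentration measurement works for each. HPLC and mass spectrometry make a synthesis failure an unlikely explanation.

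Next I wonder whether the longer peptide could raise anisotropy without recognizing AP-1. Its positive charge could promote general DNA binding or contact with fluorescein, but either should also appear with the scrambled duplex. The 100 mM KCl weakens nonspecific association, Tween-20 limits sticking to the plate, and HEPES should buffer small amounts of residual purification acid that might otherwise dim the dye. Very tight binding could make 1 nM probe awkward for measuring an exact affinity, but it would not obscure the difference between binding and no binding.

Finally, the claim fits the comparison. You are asking whether the deleted region is required, which does not depend on showing that it is sufficient or identifying individual contacts.

I would go ahead as planned. If the longer peptide prefers the AP-1 duplex and the folded shorter peptide gives no response over the same range, I'd be confident that the basic region is required under these conditions, with little risk of an optical artefact.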